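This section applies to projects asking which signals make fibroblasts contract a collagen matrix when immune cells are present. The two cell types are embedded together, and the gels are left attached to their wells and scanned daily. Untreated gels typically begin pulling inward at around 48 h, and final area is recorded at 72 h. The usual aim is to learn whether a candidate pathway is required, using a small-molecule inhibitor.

The two-day lag leaves room for pathways to act in sequence, so a dose at casting may miss the relevant one. Tofacitinib can fail at 0 h yet largely prevent contraction at 24 h, while TGF-β receptor blockade shows the reverse pattern.

1. Cast gels without drug and assign vehicle, early and delayed triplicates per donor, so comparisons are paired.
2. Dose the early arm at 0 h and the delayed arm only at 24 h, with matched vehicle. Never omit the delayed arm, since repeated dosing retains any effects of early exposure.
3. Add drug without changing medium, to preserve secreted factors.
4. Include fibroblasts alone and co-cultures given 5 µM SB-505124 at 0 h, to show that contraction needs immune cells and can be inhibited.
5. Confirm that vehicle gels are uncontracted at 24 h, because you are testing prevention. This time has limited support, so adjust it to your own kinetics.
6. Compare arms with vehicle using 100 × (uncontracted area − final area) / uncontracted area. Verify target suppression before accepting a negative, since the drug may have been inactive.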